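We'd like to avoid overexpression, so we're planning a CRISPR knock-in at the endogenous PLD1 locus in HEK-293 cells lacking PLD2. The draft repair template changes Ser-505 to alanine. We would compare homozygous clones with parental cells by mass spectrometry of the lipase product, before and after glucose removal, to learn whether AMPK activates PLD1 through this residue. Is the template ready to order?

A flat response in those clones could be mistaken for lost regulation when you had really made a dead lipase. Alanine at Ser-505 appears to abolish basal activity, although this remains unconfirmed. Glutamine preserves that activity while blocking AMPK phosphorylation and activation by glucose removal. Before interpreting starvation, compare fed clones with parental cells at matched PLD1 expression, subtracting the background from cells lacking both isoforms. Keep alanine for other sites, with the same basal check, but rewrite this template to encode S505Q.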